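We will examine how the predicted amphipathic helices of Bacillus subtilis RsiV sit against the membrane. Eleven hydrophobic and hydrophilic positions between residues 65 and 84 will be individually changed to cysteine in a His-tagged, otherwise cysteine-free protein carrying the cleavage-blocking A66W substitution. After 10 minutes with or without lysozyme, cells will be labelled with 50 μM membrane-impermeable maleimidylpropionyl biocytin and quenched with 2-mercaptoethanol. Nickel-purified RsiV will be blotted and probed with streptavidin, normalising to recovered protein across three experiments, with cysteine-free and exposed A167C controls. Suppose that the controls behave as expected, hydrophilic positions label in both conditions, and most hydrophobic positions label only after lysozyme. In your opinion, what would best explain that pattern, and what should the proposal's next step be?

The best explanation is that the helices normally lie along the outer membrane surface, with their hydrophobic faces buried and their hydrophilic faces in water, and that lysozyme binding displaces or rearranges them to expose the buried faces. The next step should be to test whether this burial protects RsiV from signal peptidase.

The dependence on helical face is the strongest evidence. A fully buried segment would label poorly throughout, while a freely exposed one would label at both classes of position. Protection of just the hydrophobic positions fits a surface-bound amphipathic helix. The cysteine-free control establishes specificity, A167C shows that labelling works in both conditions, and normalisation accounts for recovery. A66W is present in both conditions and allows the change to be seen in uncleaved protein, so exposure is not a consequence of cleavage.

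Lysozyme also digests the wall, which raises the question of whether it simply lets more reagent in. For that to explain the pattern, the wall would have to exclude the probe beforehand. At roughly 500 daltons, the probe passes readily through peptidoglycan, and neighbouring hydrophilic positions already label without lysozyme. These residues are also outside the membrane, so no permeabilisation is needed to reach them. Improved access through the envelope therefore does not explain the selective gain.

The proposal should now introduce charged residues at the protected positions in cleavable RsiV, with Ala66 restored, and use substitutions on the hydrophilic face for comparison. Cleavage should be followed by immunoblot and sigma V activity by reporter, with and without lysozyme. The model predicts that disrupting the hydrophobic face will cause cleavage and signalling without lysozyme, while changes to the exposed face will have little effect. Labelling measures accessibility, so lipid remains the inferred contact surface, but it is the natural one for amphipathic helices beside a membrane anchor.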